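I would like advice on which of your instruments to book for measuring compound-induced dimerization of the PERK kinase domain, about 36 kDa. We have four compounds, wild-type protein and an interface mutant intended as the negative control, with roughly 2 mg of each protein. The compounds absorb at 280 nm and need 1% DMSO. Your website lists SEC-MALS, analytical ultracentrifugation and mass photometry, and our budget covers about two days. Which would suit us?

Book analytical ultracentrifugation, using sedimentation velocity with interference optics. It keeps protein and compound together at micromolar concentrations, and absorbance at 280 nm won't interfere.

1. Beforehand, gel filter both proteins into 20 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP, or your usual buffer without glycerol. Bring spare buffer and check that the compounds stay soluble.
2. On day one, run wild type at about 15 µM (0.54 mg/mL) with DMSO alone and with each compound at 30 µM. Use spare cells for untreated protein at 5 and 45 µM to assess basal dimerization. Typical settings are 400 µL per cell, 20 °C and 45,000 rpm in an eight-hole rotor.
3. On day two, repeat with the mutant. Each full set takes about 1.8 mg, so drop the 45 µM sample if protein is short.

Match DMSO and compound carefully between sample and reference sectors, because interference detects any mismatch. Expect monomer near 3 S and dimer near 4.5 S. Rapid exchange gives an intermediate peak, so compare weight-average sedimentation coefficients.

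An interface mutation may also weaken compound binding by changing kinase conformation. Potent compounds should still saturate at 30 µM, but for weaker ones, save a little protein to check binding by tracer displacement before attributing a monomeric mutant to the broken interface.

SEC-MALS is the fallback for tight dimers, provided you have enough compound for the running buffer and measure concentration by refractive index. I would skip mass photometry, since 36 kDa is near its lower limit and weak dimers dissociate at its nanomolar working concentrations.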